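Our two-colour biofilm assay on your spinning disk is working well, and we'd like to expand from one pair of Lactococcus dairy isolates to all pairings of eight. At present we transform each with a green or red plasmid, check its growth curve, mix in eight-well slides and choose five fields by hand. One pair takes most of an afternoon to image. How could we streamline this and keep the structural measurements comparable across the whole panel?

I'd move to a 96-well glass-bottom plate with automated positions, so the whole panel fits in one run. Eight isolates give 28 pairs, or 56 wells with both colour orientations. Adding each isolate mixed with itself in both colours makes 64, and shows what intermingling looks like without strain differences.

1. Make the 16 labelled strains once, using the same backbone, promoter and resistance marker, and freeze single-use aliquots. Compare their growth with the parents in one plate reader run.
2. Repeat your established pair in the new plate first, since surface and well size can change structure. Use No. 1.5 glass and match your current medium depth and cells per unit area.
3. Image each labelled strain alone beside its parent in three independent runs, using a common far-red stain. A construct may make one isolate clump and spare the rest, which growth curves can miss, though how often is unknown. If a version consistently differs in clumping, coverage or thickness, use only that isolate's other colour. Change the reporter or vector if that leaves a pair with no usable orientation.
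4. Mix cultures 1:1 at matched OD and growth phase. Check starting ratios by microscopy, because chain length distorts colony counts.
5. Randomise positions and run three plates from independent cultures on separate days. Include your established pair, single-colour controls and blanks each time, and fill spare wells with water to limit evaporation.
6. Use hardware autofocus and five preset fields per well, away from the walls, which also removes selection bias. Fix the exposures, laser powers and z step (about 0.5 µm), with enough depth for the thickest biofilm. At 20 to 30 seconds per stack, 320 stacks take roughly two to three hours. Test that the immersion medium lasts the journey.
7. Batch process in BiofilmQ with one segmentation rule, measuring biovolume, thickness, strain fraction and mixing. Compare mixing with that expected from each strain's abundance, and treat plates as your replicates.

The main catch is that biofilms keep growing and acidifying during the scan, and low pH dims GFP. Exchange gently into buffer at pH 7 and allow a consistent hour or so in air for the fluorophores to mature, checking in the pilot that structure survives. Reimage the first wells at the end. If they have changed, use staggered batches, each with your reference pair. That also works with eight-well slides if the plate alters your biofilms.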